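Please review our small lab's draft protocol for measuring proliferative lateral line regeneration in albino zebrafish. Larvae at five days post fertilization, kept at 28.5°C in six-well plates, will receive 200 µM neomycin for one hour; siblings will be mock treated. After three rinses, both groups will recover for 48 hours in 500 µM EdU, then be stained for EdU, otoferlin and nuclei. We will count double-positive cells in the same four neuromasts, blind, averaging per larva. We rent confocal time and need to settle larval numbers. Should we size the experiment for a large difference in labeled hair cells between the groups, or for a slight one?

The difference depends on how many hair cells each group makes from dividing precursors during labeling. At five days, a neuromast has roughly ten to fifteen hair cells, and an hour of 200 µM neomycin kills most mature ones. Replacement is largely complete within 48 hours and comes mainly from supporting cell divisions, so continuous EdU should label most replacements. A reasonable estimate is six to ten double-positive cells per neuromast.

Mock-treated neuromasts are still growing and turning over, so they will also contain labeled hair cells. However, they should add only a few over two days, leaving a gap of several cells. Immature hair cells that survive neomycin will be largely unlabeled, but they are too few to erase that gap.

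Prolonged EdU exposure can slow division, and 500 µM would be excessive in cell culture. Uptake by intact larvae is much less efficient, though, and bath concentrations of this order are commonly used. Albinism is also unlikely to matter, since neomycin enters through mechanotransduction channels and neither uptake nor supporting cell division requires melanin. Some of the youngest cells may not yet express otoferlin, but most regenerative divisions happen in the first day, leaving time to differentiate.

Your blind counts of matched neuromasts, averaged per larva, give the right unit of analysis. Even assuming a difference of only four cells and a between-larva standard deviation of two, about seven larvae per group would give 90% power at the usual two-sided 5% threshold.

Size for a large difference and run the protocol as drafted. With ten to twelve larvae per group to allow for mounting losses, there is little risk of missing the effect.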